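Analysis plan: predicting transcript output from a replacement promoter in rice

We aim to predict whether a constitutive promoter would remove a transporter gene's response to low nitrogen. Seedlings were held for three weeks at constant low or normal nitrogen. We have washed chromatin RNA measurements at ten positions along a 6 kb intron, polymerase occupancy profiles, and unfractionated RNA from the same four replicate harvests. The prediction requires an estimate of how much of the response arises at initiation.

We will not take initiation directly from the chromatin ratio. Even urea-washed chromatin may retain excised introns. If these are degraded slowly from the 5' end, their signal can cancel the nascent gradient, and we would credit faster splicing to the promoter. Such cancellation is unlikely in typical long mammalian introns, but that reassurance does not extend to rice.

1. We will tile total RNA with the same primers, calibrate against genomic DNA, and inspect the normal-nitrogen profile first. A 5'-to-3' decline implies that lariat degradation outpaces elongation, so a low/normal total RNA ratio rising toward the 3' end will indicate slower splicing. With a rising control profile, it will indicate faster splicing. Initiation alone leaves both fractions' ratios flat.

2. We will estimate the elongation change from the fold change in termination-window reads divided by gene-body reads, assuming constant termination dwell time.

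3. We will jointly fit both ratio profiles, with replicate errors, using S(x) = F × [(L − x)/v + 1/ks + f × x/kd]. Here x is position, L intron length, F productive initiation, v elongation speed, ks processing rate and kd lariat degradation speed. The fraction f will be 1 for total RNA and fitted for chromatin, shared across conditions. We will inspect posteriors for f and the changes in F and ks across plausible baseline rates.

4. We will also fit total RNA alone and predict chromatin with f = 0. A predicted decline absent from the data will support retention, though only indirectly.

5. We will cross-check processing against spliced/unspliced ratios, which equal splicing rate divided by mRNA decay rate, measuring half-life in both conditions.

The model assumes steady state, little termination within the intron and unchanged lariat degradation. We will test whether slower degradation explains any rising ratio. The promoter prediction will use the full range of fitted initiation changes, and we will trust the direction of any processing change more than its size.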